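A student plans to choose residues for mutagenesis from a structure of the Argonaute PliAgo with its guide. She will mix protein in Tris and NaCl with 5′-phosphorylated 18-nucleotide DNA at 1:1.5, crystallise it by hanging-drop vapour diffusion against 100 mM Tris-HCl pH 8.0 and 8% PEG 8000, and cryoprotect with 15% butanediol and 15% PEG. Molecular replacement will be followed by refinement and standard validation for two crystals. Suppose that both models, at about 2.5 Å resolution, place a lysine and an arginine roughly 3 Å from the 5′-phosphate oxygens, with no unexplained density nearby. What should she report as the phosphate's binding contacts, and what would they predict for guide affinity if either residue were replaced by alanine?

The main question is whether the crystallisation conditions could have changed how the phosphate is held. Many prokaryotic Argonautes anchor the guide's 5′-phosphate through a divalent metal in the MID pocket, and no magnesium is added here, so an empty metal site deserves consideration.

For that to overturn the interpretation, the pocket would have to lose its metal and then bind the phosphate in a convincing alternative arrangement. A vacated site would typically leave clustered acidic ligands, such as the C-terminal carboxylate, facing a poorly compensated phosphate. Instead, two cationic side chains sit at salt-bridge distance and supply the charge compensation that a metal would provide. Metal-free recognition by basic residues is also an established arrangement in eukaryotic Argonautes. Two crystals grown alike cannot strictly exclude a different state in magnesium, but nothing observed suggests one.

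A second concern is that magnesium resembles water in electron density at 2.5 Å and could be mislabelled. However, a coordinated ion would sit about 2.1 Å from a phosphate oxygen, with other close oxygen ligands around it. That geometry is easily looked for during validation, and it would not remove the direct lysine and arginine contacts. Coordinate errors of roughly a few tenths of an ångström would not remove them either.

She should therefore report that the lysine and arginine bind the 5′-phosphate directly through salt bridges and hydrogen bonds, with no metal observed under these conditions. Both are sound choices for mutagenesis. Replacing either with alanine should weaken binding of the phosphorylated guide, raising its Kd, and the double substitution should weaken it further. Binding will probably persist because the rest of the guide makes many contacts, and the structure alone cannot give the size of either effect.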